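Why would a blood analyser mistake one white cell for another? Some instruments recognise neutrophils by an enzyme they contain. Isolating the cells makes them release it, so some stain weakly and are logged as monocytes. A procedure can thus strip the identifying feature from precisely the cells it disturbs most.

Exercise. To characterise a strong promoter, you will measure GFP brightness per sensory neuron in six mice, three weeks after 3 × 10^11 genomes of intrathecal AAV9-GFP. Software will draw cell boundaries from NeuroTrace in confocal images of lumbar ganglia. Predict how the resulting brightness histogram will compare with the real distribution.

Solution. The quantity being measured may itself affect which cells are recognised. When that happens, the extreme cases disappear. Expression here acts like the isolation procedure, and NeuroTrace like the enzyme, although faded neurons are omitted rather than relabelled. Expect the histogram's bright tail to be trimmed by an unknown amount, making the promoter seem weaker and gentler than it is.

This treatment leaves some intensely fluorescent neurons without NeuroTrace staining, probably because overexpression disrupts their protein-making machinery. It also causes satellite cell nodules where neurons have died. Take unsaturated images, inspect the GFP channel, and outline every missed cell with neuronal size, shape and a nucleus. Tag these additions and plot the histogram with and without them. Score adjacent hematoxylin and eosin sections blind for nodules, and if any appear, state that the histogram describes survivors.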